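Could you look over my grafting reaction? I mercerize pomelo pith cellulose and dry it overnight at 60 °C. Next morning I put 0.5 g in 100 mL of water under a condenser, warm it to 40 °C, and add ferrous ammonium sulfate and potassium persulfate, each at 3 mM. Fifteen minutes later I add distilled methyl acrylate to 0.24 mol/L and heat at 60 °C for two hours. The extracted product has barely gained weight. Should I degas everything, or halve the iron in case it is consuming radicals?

A quick verdict against oxygen or iron would overlook the overnight drying. That probably shuts the pores through which reagents reach the cellulose, and a brief warm-up may not reopen them. Proper swelling can make the difference between almost no gain and nearly doubling the fiber's mass.

Change one thing first. Stir your 0.5 g gently in its 100 mL of water for 24 hours at room temperature, then run your existing reaction in that same water, in the hood. Keep the condenser and the air atmosphere. Keep the iron equimolar too, as halving it may lower the yield.

Run replicates beside unsoaked portions. Wash with water, Soxhlet-extract with acetone for 72 hours, dry, and express the mass gained as a percentage of the starting dry mass. Verify that re-extraction leaves the mass unchanged and that the 1735 cm⁻¹ band exceeds that of your mercerized pith.

The best soak length is not established, so increase it until the gain levels out. If grafting stays poor, check internal temperature, persulfate dose and heating time before you degas.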